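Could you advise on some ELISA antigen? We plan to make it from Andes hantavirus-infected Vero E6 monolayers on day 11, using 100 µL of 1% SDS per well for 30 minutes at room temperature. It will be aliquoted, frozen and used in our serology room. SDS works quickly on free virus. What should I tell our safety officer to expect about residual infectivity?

You are forecasting how something survives in one setting from its fate in a more artificial one. That often makes it seem frailer than it is, since protection can depend on surroundings. Wheat breeders see this when lines that resist bunt fungus in the field fail indoors, probably because of prolonged artificial chilling.

Free virus is your indoor test, and trusting it could expose the serology staff. Tell the officer to expect live virus, because infected monolayers stay infectious after your unheated SDS treatment. Neither denaturing power nor cell-free killing predicts the outcome, and the reason is unsettled.

Try 0.5% NP-40 for 30 minutes, which is milder but, on limited evidence, leaves none detectable. Don't substitute Triton. Using your heaviest cell load, remove the detergent, culture the material for at least 7–9 days, and read it by immunostained plaque assay. Saline-treated and spiked controls must grow, and no treated replicate may. Keep the antigen contained until the officer approves those results.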